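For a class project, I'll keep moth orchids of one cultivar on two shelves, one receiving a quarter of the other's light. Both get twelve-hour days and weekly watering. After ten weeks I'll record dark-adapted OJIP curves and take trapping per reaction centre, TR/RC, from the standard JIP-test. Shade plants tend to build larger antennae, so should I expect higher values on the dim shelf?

You're predicting the biology, but reading a formula that assumes one process away. When a neglected process varies between conditions, its variation gets folded into the answer. That is probably why microbial isotope "constants" can drift with the strength of a water label: the model misses some oxygen exchange.

Your formula neglects excitation passing from closed photosystems to open ones. This probably delays the fluorescence rise and makes trapping look smaller. The little orchid evidence available points to greater connectivity in shade, so your dim shelf may score lower even with larger antennae.

Because growth light can flip the ranking this way, estimate each curve's curvature, C. Export fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm), then use:

VJ = (FJ−F50)/(Fm−F50)
W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
C = (WE−W)/[VJ×W×(1−WE)]

Multiply each TR/RC by its own 1 + C, and run your statistics on both the adjusted and original values.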